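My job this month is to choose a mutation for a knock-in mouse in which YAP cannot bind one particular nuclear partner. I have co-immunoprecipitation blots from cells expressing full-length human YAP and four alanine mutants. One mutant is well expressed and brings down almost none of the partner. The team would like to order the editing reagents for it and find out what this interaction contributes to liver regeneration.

Picking the faintest lane could give us a mouse with generally inhibited YAP, whose phenotype we would wrongly attribute to one interaction. Phosphorylation at S127 favours retention of YAP in the cytoplasm. If our substitution increases it, binding to a nuclear partner could vanish without any contact being lost.

Before ordering, I will make all four mutants on both the normal and S127A backgrounds, giving ten constructs with the two controls. I must confirm the site's number in our isoform and in mouse. I will blot the precipitates for YAP, partner and phospho-S127, then divide the last two signals by precipitated YAP. Wild type is the reference for singles. S127A is the reference for doubles, since it may bind more on its own.

If our favourite shows raised phosphorylation and binds again as a double, I will reject it. I want an allele that loses binding on both backgrounds, folds properly and retains a second partner such as TEAD. I will measure target gene expression separately, because binding does not guarantee signalling. How often mutants mislead this way is unknown, but checking costs far less than a mouse line.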